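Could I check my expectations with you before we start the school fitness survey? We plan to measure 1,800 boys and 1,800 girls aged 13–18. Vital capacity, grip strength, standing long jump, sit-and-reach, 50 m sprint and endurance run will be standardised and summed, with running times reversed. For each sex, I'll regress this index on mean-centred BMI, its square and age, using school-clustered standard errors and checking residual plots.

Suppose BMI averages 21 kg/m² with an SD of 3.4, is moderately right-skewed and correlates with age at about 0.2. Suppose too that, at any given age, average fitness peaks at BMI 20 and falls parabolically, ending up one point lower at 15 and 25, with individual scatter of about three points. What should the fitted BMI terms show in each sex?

Let's start by writing down the curve. A one-point drop five units from the peak gives fitness = constant − 0.04(BMI − 20)². If we set x = BMI − 21, that becomes a new constant − 0.08x − 0.04x². The linear term is the slope at the mean BMI, which lies just past the peak.

Could x, its square and age be too entangled to separate? Centring removes the correlation between x and x² for a symmetric distribution, but with moderate right skew we might retain roughly 0.4 to 0.6. Adding the age correlation of 0.2 gives variance inflation of about 1.2 to 1.6, so standard errors grow by only 10 to 30 per cent. We would need correlations well above 0.9 to threaten the curvature. With 1,800 pupils and scatter of three points, rough standard errors are 0.025 for the linear term and 0.004 to 0.005 for the square. Even if school clustering doubled them, the curvature would remain clear.

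We should also ask whether comparing heavier with lighter pupils brings in something else. Heavier pupils tend to be older, and standardising across all ages does not cancel that advantage. However, age is in the model, and its weak correlation with BMI leaves little room for a bend in the age trend to distort our curve. Size also helps grip and vital capacity while hindering running, but we needn't assume those effects cancel, because your supposed curve already describes their sum.

So in each sex we should see a clearly negative squared term near −0.04, with a rough 95% interval of −0.05 to −0.03 before clustering, and a linear term near −0.08, give or take 0.05. The linear term could miss significance if clustering is strong, without undermining the inverted U. The fitted peak will be about 21 − 0.08/(2 × 0.04), or BMI 20.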